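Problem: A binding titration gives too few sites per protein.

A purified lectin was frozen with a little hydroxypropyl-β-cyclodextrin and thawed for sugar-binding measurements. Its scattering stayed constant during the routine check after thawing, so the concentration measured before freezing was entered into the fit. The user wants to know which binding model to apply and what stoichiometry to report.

Possible cause: The soluble concentration is lower than the value entered. Scattering mostly reports the largest particles, and stays constant if aggregates formed during freezing are no longer enlarging. Even a largely insoluble sample can pass that check.

Test: Before changing models, centrifuge a thawed aliquot. Divide its supernatant absorbance by that of matched, never-frozen lectin, and subtract the ratio from one to obtain the sedimented fraction. Bear in mind that a benchtop spin may underestimate it. The additive concentration cannot settle the matter, since a submillimolar amount may benefit one protein and save almost none of another.

Remedy: If protein is missing, repeat the titration using clarified lectin at its measured concentration. Check its oligomeric state by sedimentation velocity and compare binding with unfrozen material, because dissolved protein is not necessarily functional.

Prevention: Freeze cyclodextrin, sugar or polyol series spanning submillimolar levels to tens or hundreds of millimolar. Keep any polysorbate 80 near 0.2–0.8 mM. Adopt a condition with no sedimentable loss, whichever additive scattering would have favoured.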